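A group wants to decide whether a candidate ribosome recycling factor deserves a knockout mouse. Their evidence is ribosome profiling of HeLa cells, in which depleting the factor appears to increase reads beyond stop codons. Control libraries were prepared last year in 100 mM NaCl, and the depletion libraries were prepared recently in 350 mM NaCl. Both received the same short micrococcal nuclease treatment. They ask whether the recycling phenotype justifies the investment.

Reads reflect fragments present multiplied by their survival. The 3′UTR share is therefore Uu/(Uu + Cc), where U and C count 3′UTR and other mRNA footprints, and u and c are their surviving fractions. Because 3′UTR fragments withstand salt but are easily digested, u/c tends to rise at 350 mM and fall with heavier digestion. The apparent phenotype could thus arise with U unchanged. Before funding mice, remake both groups in one buffer at matched digestion. Laboratories disagree about this effect, so also test control lysate at both salts.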